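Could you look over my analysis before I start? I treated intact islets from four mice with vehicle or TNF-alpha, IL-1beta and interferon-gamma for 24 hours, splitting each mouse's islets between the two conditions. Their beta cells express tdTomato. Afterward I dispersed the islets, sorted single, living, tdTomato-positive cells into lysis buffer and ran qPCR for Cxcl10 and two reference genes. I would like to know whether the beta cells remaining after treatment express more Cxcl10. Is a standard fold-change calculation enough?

A qPCR signal comes from whichever cells went into the lysis buffer. If those are whole islets, the signal mixes several cell types whose proportions may have changed during treatment. Cytokines can kill non-beta cells as well as beta cells, and even streptozotocin does so slightly above its selective dose. The choice of treatment therefore cannot tell you which cells were affected.

You collected living, labeled beta cells before extracting RNA, so you already know whose transcripts these are. The standard calculation is enough.

1. Confirm that the reference genes are stable under treatment and that the primers amplify with similar efficiency, close to 100%.
2. For each sample, subtract the mean reference Ct from the Cxcl10 Ct to obtain ΔCt.
3. Within each mouse, subtract the vehicle ΔCt from the treated ΔCt to obtain ΔΔCt. The fold change is 2^(−ΔΔCt).
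4. Run a paired test on the ΔCt values, with the mouse as the replicate.

Report the result as expression in surviving beta cells. Your question requires no separate measurement of non-beta survival.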